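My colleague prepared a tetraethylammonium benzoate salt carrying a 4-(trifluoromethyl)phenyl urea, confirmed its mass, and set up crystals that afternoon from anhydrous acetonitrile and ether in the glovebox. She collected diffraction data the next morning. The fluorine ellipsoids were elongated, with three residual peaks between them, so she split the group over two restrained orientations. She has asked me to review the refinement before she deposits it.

Splitting the fluorines is the standard treatment, and its weakness is that restraints can make the wrong group look acceptable. That matters when a basic salt with NH para to CF₃ has spent weeks in aqueous ethanol, where the group can turn into a carboxylic acid. Such crystals call for an omit map to look for two peaks around a planar carbon, and a mass spectrum of the liquor to look for a loss of 23.998 Da.

Her crystals, however, grew overnight from freshly characterised material in anhydrous solvent. They had no prolonged contact with water, so rotational disorder is the right reading, and the three intervening peaks fit it well.

The review can follow the normal course. Confirm that the two occupancies sum to one, that similarity restraints keep the C–F distances near 1.33 Å and the F–C–F angles near 106°, and that the displacement parameters are reasonable. If the difference map is flat around the group, she can deposit the structure as modelled.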